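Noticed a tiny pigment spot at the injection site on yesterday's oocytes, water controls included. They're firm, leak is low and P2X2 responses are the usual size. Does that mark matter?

No, that's a normal healing mark. Pigment gathers where the cortex contracts around the needle wound, which is why the water controls have it too. With firm cells, low leak and normal P2X2 responses, carry on recording.

Just discard any that later develop a spreading white patch, ooze yolk or go soft.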